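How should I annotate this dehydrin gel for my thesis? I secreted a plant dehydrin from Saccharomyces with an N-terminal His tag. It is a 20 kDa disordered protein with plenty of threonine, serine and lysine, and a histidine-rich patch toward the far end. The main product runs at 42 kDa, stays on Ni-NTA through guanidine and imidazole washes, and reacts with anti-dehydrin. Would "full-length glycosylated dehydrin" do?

The histidine-rich patch far from your tag is what catches my eye. Yapsins can cut after single exposed lysines, which could release a tagless piece containing that patch and many O-mannosylated residues. The sugars could slow it to 42 kDa, and the histidines could hold it on nickel, since metal binding needs no fold. Binding through such patches is inferred rather than proven, and mutating yours would test it. Still, that fragment fits everything you describe.

Probe the band with anti-His, and have it sequenced by Edman degradation along with any other major bands. An internal start shows truncation however high the band runs. A second construct tagged at the C-terminus will tell you about the other end. Look for a small released piece on a stained gel, since it may pass through a blotting membrane.

To support "glycosylated," use periodic acid–Schiff staining and broad-specificity α-mannosidase with an enzyme-only control. PNGase F leaves O-glycans in place.

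Until both ends are accounted for, write "anti-dehydrin-reactive species, apparent mass 42 kDa, possibly truncated."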